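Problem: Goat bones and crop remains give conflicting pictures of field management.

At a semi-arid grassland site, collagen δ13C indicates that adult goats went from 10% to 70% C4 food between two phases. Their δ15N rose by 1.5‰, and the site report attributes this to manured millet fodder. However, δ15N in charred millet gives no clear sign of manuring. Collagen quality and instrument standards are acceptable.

Likely cause: The report assumes that wild C4 forage cannot raise δ15N. Yet C4 herbs can sit naturally above C3 herbs on the same ground, by about 2.3‰ in semi-arid northern China. Expect nearer 1‰ for foxtail grass and up to 5‰ for amaranth.

Remedy:

1. Obtain D, the C4 minus C3 difference in δ15N, within unmanured local sites, weighting species by likely intake. Lacking that, use 2.3‰ for comparable grassland.
2. Multiply D by the change in C4 fraction, f. If forage nitrogen concentrations N4 and N3 differ, first replace each f with fN4 / (fN4 + (1 − f)N3).
3. Deduct the product from the observed rise. With equal concentrations, 1.5 − 2.3 × 0.60 leaves about 0.1‰.
4. Propagate uncertainty in D, diet and group means. Rerun with 1–5‰, zero and a negative offset.

A residual indistinguishable from zero means wild forage is enough, without ruling out crop fodder. Laboratories do not all find this offset, and perennial C4 pasture needs its own baseline. Verify D from the slope of δ15N against C4 fraction in wild herbivores of the same period.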